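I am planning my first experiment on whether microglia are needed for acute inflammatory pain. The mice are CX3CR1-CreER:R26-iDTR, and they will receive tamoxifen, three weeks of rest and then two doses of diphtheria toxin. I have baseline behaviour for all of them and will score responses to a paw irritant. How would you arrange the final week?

Inject the irritant and score behaviour on day 3, calling the final toxin dose day 0. The rest period spares monocytes and skin macrophages, but pain-promoting macrophages in the dorsal root ganglia still die alongside microglia. Testing on day 1 would probably confuse their contributions. Ganglion counts rebound by day 3, when spinal microglia are still mostly missing.

Evidence for this window is limited, so confirm it by staining cord, ganglia and paw skin from the mice you score. Behaviour cannot establish selectivity, even if formalin's first phase survives and its second shrinks.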